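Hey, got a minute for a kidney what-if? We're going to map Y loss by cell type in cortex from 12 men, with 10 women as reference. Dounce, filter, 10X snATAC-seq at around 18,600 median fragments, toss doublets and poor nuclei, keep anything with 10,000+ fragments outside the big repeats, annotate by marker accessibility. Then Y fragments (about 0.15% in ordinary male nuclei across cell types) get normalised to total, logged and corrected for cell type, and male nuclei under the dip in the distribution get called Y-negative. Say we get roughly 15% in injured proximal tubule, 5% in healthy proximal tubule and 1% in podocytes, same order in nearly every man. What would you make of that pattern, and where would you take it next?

With Y at only 0.15% of fragments, my first thought is whether a shallow nucleus could look Y-negative by chance. But at your 10,000-fragment floor you expect about 15 Y fragments, and at the median about 28. With roughly Poisson sampling, even a nucleus at the floor gives zero less than once in a million, and three or fewer about twice in 10,000. Real counts are somewhat noisier, but that is far short of 1%, let alone 15%, so depth differences between cell types won't explain your pattern.

I'd read it as real mosaic Y loss, about threefold enriched in injured over healthy proximal tubule and rare in podocytes. Seeing that order in nearly every man makes it convincing, and I'd test it with donor as the unit of replication.

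Next I'd do X/Y FISH with VCAM1 or KIM-1 staining to see whether Y-negative cells form patches, as clonal expansion during repair would predict. Then compare accessibility between Y-negative and Y-positive nuclei within each tubule state, to start exploring whether loss contributes to injury or just accompanies it.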